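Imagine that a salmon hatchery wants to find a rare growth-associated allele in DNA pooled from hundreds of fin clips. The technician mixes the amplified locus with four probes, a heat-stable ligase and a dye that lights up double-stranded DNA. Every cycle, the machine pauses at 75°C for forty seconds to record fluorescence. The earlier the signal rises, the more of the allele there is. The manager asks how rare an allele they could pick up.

That depends on the pause. You might assume nothing happens above the probes' melting temperatures, but the ligase is still active and probably joins probes that pair fleetingly. Those false products amplify and bury rare alleles. Ten needless seconds can cost about threefold in sensitivity. So use the briefest dependable read, and design one probe per strand to melt at 65–67°C, with its neighbour at 69–70°C. The mechanism is inferred and the size will vary, so check that shortening the pause widens the gap between wild-type controls and your rarest standard.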